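A malaria parasite gene that resists repeated disruption is easily misread as essential. Yet faulty constructs also fail repeatedly, and where few genes are essential, technical failures can outnumber real requirements. In general, if every exception is scored as a discovery, ordinary mishaps inflate the tally.

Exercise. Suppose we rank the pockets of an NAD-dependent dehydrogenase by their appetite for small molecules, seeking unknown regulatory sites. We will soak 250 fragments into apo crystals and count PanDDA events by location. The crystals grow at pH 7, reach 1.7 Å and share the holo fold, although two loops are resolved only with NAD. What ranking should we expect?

Solution. An event is merely a departure from average density, and, like a failed disruption, it can arise for dull reasons. The crystals correspond to the genes, and mobile loops to the troublesome constructs. Expect those loops to rank highly and masquerade as a regulatory site.

Whereas doubtful genes need individual retesting, here we can remove the source. Co-crystallize with saturating NAD, starting at 5 mM, because sharp diffraction cannot compensate for loops left loose by a missing cofactor. Omit substrates and inhibitors. Check about 40 solvent-only crystals for recurring loop events, and then rank pockets using only events that fit a fragment.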